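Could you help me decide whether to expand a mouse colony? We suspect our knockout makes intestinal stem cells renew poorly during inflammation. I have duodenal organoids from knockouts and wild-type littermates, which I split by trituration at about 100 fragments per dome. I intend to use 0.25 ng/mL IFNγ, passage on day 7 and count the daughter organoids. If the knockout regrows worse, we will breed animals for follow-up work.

Most people would mix IFNγ into the plating medium and leave it there all week. That could send you breeding mice for the wrong reason. Even your low dose reduces establishment of freshly triturated fragments, so a knockout that is merely more easily injured could seem to have a renewal defect. Vehicle wells will miss that interaction.

1. Plate both genotypes without cytokine and give them the same rest. Allow 90 minutes at minimum, with 24 hours providing a margin.
2. Count established organoids on day 1, add IFNγ or vehicle, and refresh on day 3.
3. Restore plain medium on day 5. Five days of exposure can reduce stem cells even in wild type, and four is a working compromise.
4. Record number and area on day 6, split equally into cytokine-free medium on day 7, and count on day 10.
5. Divide treated by vehicle counts within each genotype, then compare those ratios across mice.

The timing evidence is narrow, so first pilot immediate against delayed dosing in both lines. Base your breeding decision on a deficit that persists after adequate recovery.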